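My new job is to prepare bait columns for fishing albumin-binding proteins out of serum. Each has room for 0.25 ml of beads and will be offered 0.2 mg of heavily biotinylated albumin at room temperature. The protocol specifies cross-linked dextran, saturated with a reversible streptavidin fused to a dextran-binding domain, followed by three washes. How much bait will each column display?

It is tempting to write down the amount offered. But this is a layered assembly in a small space, and the bottom layer caps everything above it. Giving that layer a protein foot makes its members more usable while probably leaving room for fewer of them.

For this fusion, the ceiling is near 5 nmol of tetramer per ml, or 1.25 nmol per column. Allowing 1.5 albumins each, I predict about 0.12 mg of bait. The rest will leave before the serum arrives. If I assumed that all of it had stayed, I would underestimate the prey captured per bait molecule, and might dismiss a partner as weak.

The figure to maximize is density multiplied by albumins per tetramer. Ordinary amine coupling to agarose, at 1 mg/ml, gives about 15 × 1, against the fusion's 5 × 1.5. It should therefore offer twice the capacity, around 0.24 mg per column, and accommodate our bait. I'll switch to it, allow 30 minutes for binding, and record bait as input minus flow-through and washes, since these small beds need their own measurement.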